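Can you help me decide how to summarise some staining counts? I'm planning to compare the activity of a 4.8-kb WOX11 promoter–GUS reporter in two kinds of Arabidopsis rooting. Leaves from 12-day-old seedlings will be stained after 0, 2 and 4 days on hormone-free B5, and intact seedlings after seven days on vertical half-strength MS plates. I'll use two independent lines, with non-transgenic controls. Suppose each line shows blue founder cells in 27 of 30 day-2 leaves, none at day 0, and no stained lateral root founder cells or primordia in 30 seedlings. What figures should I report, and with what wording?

The counts describe how many specimens show detectable staining, so the units are leaves and seedlings, with each line reported separately. For 27 of 30, the proportion is 90%, with a 95% Wilson interval of about 74–97%. For 0 of 30, the interval is about 0–11%.

One concern is whether the negative seedlings contained anything to score. Seven-day-old seedlings on vertical plates normally carry several lateral root primordia at different stages, so an empty comparison is unlikely. Unstained founder cells are harder to recognise, which makes the number and stages of primordia examined useful supporting figures.

Another is that substrate might enter a cut leaf more readily than an intact root. Young Arabidopsis roots are thin and their primordia stain readily with active GUS reporters, so poor access is unlikely to explain a complete absence in two lines. The negative day 0 leaves also show that a cut surface alone does not produce colour.

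The counts can therefore be reported directly, with wording such as: “In each of two independent lines, activity of the 4.8-kb WOX11 promoter–GUS reporter was detected in founder cells in 27 of 30 leaf explants after two days on hormone-free B5 (90%; 95% Wilson interval 74–97%), and in none at day 0. No staining was detected in lateral root founder cells or primordia of intact seven-day-old seedlings grown vertically on half-strength MS (0 of 30 per line; 0–11%).” The day 0 denominator, day 4 counts and non-transgenic results should appear alongside. The supported summary is that the reporter distinguishes the two kinds of root initiation under these conditions.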